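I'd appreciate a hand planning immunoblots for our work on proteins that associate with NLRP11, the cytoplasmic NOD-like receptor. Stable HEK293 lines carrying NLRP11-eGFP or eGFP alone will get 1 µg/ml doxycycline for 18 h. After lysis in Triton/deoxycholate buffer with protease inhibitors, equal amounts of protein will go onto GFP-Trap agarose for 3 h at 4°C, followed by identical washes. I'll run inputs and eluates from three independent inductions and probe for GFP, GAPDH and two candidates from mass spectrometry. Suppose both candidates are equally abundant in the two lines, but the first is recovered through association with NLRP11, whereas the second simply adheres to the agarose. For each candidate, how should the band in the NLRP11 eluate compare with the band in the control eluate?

Let's follow each candidate from the lysate, where we have equal amounts in both tubes. The first binds NLRP11, rides onto the beads through eGFP, and stays until elution. In the control it has no partner, so it leaves in the flow-through and washes. Deoxycholate could strip some away, but that would weaken the band without reversing the comparison.

The second meets the same quantity of agarose and the same washes in both tubes, so we retain similar amounts. Free eGFP will probably be more abundant than the large fusion, but it occupies the nanobody and should hardly affect sticking to the matrix. We should therefore compare equal fractions of each eluate without normalising to GFP.

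Could the tag distort NLRP11 or hide a binding surface? That could matter for signalling assays or missed partners, but our premise is that the first candidate does associate with this fusion, so it cannot change this prediction.

We expect the first candidate to be strong in the NLRP11 eluate and faint or absent in the control, and the second to be about equal in both. Inputs should match, GFP should confirm capture of both baits, and GAPDH should be largely confined to the inputs.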